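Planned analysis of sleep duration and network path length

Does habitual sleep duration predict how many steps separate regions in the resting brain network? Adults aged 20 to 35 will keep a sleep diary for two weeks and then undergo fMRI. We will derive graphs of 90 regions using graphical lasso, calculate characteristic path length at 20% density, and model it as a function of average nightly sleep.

Sparse graphical lasso networks retain a dependence on head motion, at least in young adults analysed with 90 regions and 24 motion regressors. It is marked at approximately 5–25% density, which includes our target. Should short sleepers be more restless in the scanner, we could wrongly attribute that dependence to sleep.

Treating the global signal as a further node does not lessen the dependence, but regressing it out in advance does. We will therefore regress each region's series on the whole-brain voxel mean and estimate networks from the residuals. A parallel analysis will omit only this step.

Both analyses will remove linear and quadratic trends, white matter and cerebrospinal fluid signals and the Friston 24 terms, with filtering to 0.01–0.1 Hz. Individual penalties will be adjusted to reach 20% density.

For each analysis, we will give the sleep coefficient and the correlation of path length with mean framewise displacement, with confidence intervals. Reporting both is necessary because regression could discard neural variation too. We will call the sleep association robust to this choice only if both analyses support it.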